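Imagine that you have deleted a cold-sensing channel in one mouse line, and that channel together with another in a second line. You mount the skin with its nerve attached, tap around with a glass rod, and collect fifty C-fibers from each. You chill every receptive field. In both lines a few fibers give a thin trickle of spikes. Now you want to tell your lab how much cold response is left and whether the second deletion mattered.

Most people would average those responses and call the lines equivalent, but fifty fibers can easily omit the ones that fire most. Suppose such fibers are one in fifty. Your chance of getting none is 0.98 to the fiftieth power, better than one in three, even if every one responds to tapping.

So search twice in every genotype. Keep the tapped sample for your percentage of responders. Then let cold find the fibers for you. With fast flow at 33–35°C, glide a small ice cube just over the corium without touching it. Why so warm? A cooler bath can hide fibers whose thresholds lie around thirty to thirty-two degrees.

When you hear an immediate burst, isolate the unit, rewarm it, cool it to about 7°C over a minute, and test it mechanically. Tally at least a hundred filaments per knockout, failures included.

Use one baseline for both samples, and plot them apart, because ice picks out the loudest fibers. Any difference will rest on small counts, so match your effort across lines and check it with a blocker.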